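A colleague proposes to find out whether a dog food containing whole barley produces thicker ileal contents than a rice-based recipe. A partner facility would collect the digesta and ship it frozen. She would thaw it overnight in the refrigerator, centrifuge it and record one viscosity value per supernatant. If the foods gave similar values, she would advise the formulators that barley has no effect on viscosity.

These samples would go from freezer to viscometer without ever being heated. In pigs fed barley β-glucan extract, ileal supernatant handled that way scarcely differs from the control, although heating both leaves it several times to almost a hundred times as thick. Dogs and intact grain fall outside what is established, but gentle thawing gives her no assurance of avoiding the same discrepancy.

The sensible first approach is to add a second reading. After centrifuging for 10 minutes at 12,000 × g, she should measure at 20°C and 129 s⁻¹, heat the supernatant for 10 minutes at 80°C, then cool and remeasure it. The rice samples need the bath as well, since pig controls become about twice as viscous. Heated barley must be compared with heated rice.

The partner should also divide a few collections per food, taking both readings immediately and again on the stored portions. Only a stored reading that reproduces the fresh, unheated value can speak for the gut. I recommend approving the plan with these additions and sending the formulators both readings.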